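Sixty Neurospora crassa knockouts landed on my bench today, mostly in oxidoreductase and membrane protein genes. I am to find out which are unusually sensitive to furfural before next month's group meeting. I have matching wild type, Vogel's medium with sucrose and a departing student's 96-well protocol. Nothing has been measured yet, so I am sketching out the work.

The routine would be to screen by optical density and plate only the hits. However, a knockout can behave normally in wells yet spread poorly on furfural agar, and I would have thrown it out. Known examples are few, and agar may miss things too, so all sixty get both assays.

I will try wild type at 0, 15, 30 and 60 mM in each format, then keep a middling dose and a harsh one, staying with sucrose. Agar needs equal inocula, untreated controls, concurrent wild type and three independent replicates. I must allow several days, since the top dose can stall conidia for most of the first two.

After noting each delay, I will fit radial rates and calculate S = (mutant treated/untreated rate) / (wild-type treated/untreated rate). Sensitivity pushes S below one. From corrected well readings, I want added lag and endpoint inhibition as separate numbers.

Anything repeatably worse than the wild-type spread on any score stays. Those strains get germination counts at four and six hours, plus complementation in whichever assay caught them.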